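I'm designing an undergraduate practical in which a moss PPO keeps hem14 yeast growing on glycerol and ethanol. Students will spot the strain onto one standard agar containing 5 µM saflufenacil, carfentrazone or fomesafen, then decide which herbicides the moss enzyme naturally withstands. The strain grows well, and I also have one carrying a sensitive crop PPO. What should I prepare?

Yeast can keep growing at herbicide levels that would shut down its isolated PPO, so your students could mistake ineffective plates for tolerance. Expect to need hundreds of times the enzyme IC50, with pH chosen per compound. Before class, titrate the crop strain in twofold steps at pH 3 and pH 6 until growth nearly disappears. Tentative starting points are pH 3 with 500 µM saflufenacil and pH 6 with 100 µM carfentrazone, which acidity weakens. Test moss only under conditions that pass. Fomesafen may never pass, and survival on it then reveals nothing.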